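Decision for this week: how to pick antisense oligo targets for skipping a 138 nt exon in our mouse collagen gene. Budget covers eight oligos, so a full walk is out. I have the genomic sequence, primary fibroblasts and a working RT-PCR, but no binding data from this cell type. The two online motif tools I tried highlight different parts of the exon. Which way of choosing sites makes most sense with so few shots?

I'd tile the exon coarsely and use the motif tools only to nudge positions. Their disagreement is normal, and neither will reliably predict a working oligo. Fortunately, six 25-mers cover essentially all of 138 nt.

1. Space six oligos about 23 nt apart. Shift them a few bases to cover motifs both tools flag or regions that RNAfold predicts are unpaired, folding the exon with about 100 nt of each intron. Favour the first half of the exon, where hits tend to be more common.

2. Make the seventh a scrambled control, and hold the eighth back to refine your best hit. If you must order everything together, put it across the donor site.

3. Aim for 40 to 60% GC where possible, and avoid runs of four Gs and strong self-pairing. BLAST each candidate, since collagen repeats invite binding to other exons and paralogues.

4. Order uniformly modified 2'-O-methyl or 2'-MOE oligos with a phosphorothioate backbone. A gapmer would degrade the transcript.

5. Transfect at 25 and 100 nM with a lipid reagent, include a mock, and collect RNA at 24 to 48 hours. Use primers at least two exons away on each side to catch multi-exon skipping, and sequence the shorter band to exclude cryptic splicing.

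6. Run a dose response on the best two. If both are weak, combine them at the same total dose, since pairs often succeed where single oligos fail. If nothing works, check nuclear delivery with a borrowed fluorescent or validated oligo before redesigning.

If a published oligo skips the equivalent human exon, start with the matching mouse position. Morpholinos are a good alternative if phosphorothioates prove toxic, but need Endo-Porter or electroporation.

Before ordering, check the predicted protein. Losing 138 nt preserves the reading frame, but 46 residues is not a whole number of Gly-X-Y repeats, so the skip could disturb the register if it touches a triple-helical region.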